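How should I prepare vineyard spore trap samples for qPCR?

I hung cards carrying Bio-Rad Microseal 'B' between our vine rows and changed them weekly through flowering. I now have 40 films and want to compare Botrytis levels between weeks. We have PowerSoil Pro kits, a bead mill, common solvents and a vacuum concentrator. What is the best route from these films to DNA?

Bead-beat the film itself, with the spores still attached. That should yield about as much DNA as pipetting the same spores straight into the tube. Leave the concentrator off, because soaking film in acetone or ethanol and extracting the dried wash can erase the signal, making a heavy week look spore-free.

Cut several 3 × 1 cm pieces per film to allow for patchy deposition. Fold each loosely, with just the edges touching, and give it its own bead tube containing 800 µL of lysis buffer. Run two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and icing after each set. Finish the kit and elute in about 36 µL.

Your film's adhesive tolerates this treatment, but retest if you switch brands.

Detection limits are not well established, so dry a tenfold Botrytis series onto clean film overnight and extract it beside equal film-free aliquots and blanks. Look for similar copy numbers with and without film, and use the lowest load that amplifies consistently as your limit.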